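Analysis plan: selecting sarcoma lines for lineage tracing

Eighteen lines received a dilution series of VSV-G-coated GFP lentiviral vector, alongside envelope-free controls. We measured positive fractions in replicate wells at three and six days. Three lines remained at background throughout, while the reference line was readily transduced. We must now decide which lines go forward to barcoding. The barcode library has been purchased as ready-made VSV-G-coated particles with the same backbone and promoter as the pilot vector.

Excluding lines on a VSV-G result misleads when the question concerns other glycoproteins, because a line blocked only at VSV-G entry may admit those efficiently. Here the library itself uses VSV-G on the same backbone, so the pilot measures precisely the delivery we need. Whether the failure occurs at entry or later, it should affect the library too.

We will therefore exclude the three negative lines, rank the remaining fifteen by functional titre from unsaturated wells, and set library doses accordingly. No additional envelopes are needed for this decision.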